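Anything present in bulk can influence the molecules it is meant merely to carry, and it needn't influence them all alike. In native mass spectrometry, salt can make folded proteins look more compact. Yet it expands a floppy protein held together by oppositely charged regions, because dissolved ions screen their attraction. Experience with one class of molecule thus misleads about another.

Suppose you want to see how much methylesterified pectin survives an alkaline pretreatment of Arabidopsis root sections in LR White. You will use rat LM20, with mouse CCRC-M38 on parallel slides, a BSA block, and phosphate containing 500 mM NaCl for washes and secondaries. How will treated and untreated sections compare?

Here too, a strong solution suited to one class of protein is being extended to another, whose interactions may not withstand it. CCRC antibodies are the familiar class and LM antibodies the newcomers. Salt probably weakens LM and JIM binding, although screening hasn't been shown to be the reason and the evidence is informal. Even untreated sections may label faintly, obscuring the treatment's effect, and surviving epitope may be missed.

1. Prepare 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L).
2. Use it for every LM or JIM wash and for the anti-rat secondary, on treated and untreated sections alike.
3. Keep CCRC slides at 500 mM.
4. If untreated sections are faint with LM20 while CCRC works, compare both salt levels on adjacent sections before faulting the secondary or tissue.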